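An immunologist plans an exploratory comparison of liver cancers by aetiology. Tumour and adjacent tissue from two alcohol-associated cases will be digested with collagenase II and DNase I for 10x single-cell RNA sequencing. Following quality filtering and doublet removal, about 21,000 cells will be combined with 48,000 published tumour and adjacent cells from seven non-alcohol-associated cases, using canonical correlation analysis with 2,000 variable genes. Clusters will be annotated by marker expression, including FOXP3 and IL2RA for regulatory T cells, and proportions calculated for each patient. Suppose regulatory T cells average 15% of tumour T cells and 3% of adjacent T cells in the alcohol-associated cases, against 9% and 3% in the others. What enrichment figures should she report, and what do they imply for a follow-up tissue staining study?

Collagenase II carries other proteases that can clip surface CD4 and CD25, but she is identifying cells by transcripts, so that should not hide her regulatory T cells. Warm digestion with DNase also induces stress genes and releases cells unevenly, and the published protocol may differ. To erase her fivefold enrichment, though, handling would have to favour regulatory over other T cells about fivefold in tumour specifically, which is unlikely. Bias shared by paired tissues largely cancels, and the matching 3% adjacent values are reassuring.

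Canonical correlation integration can blur regulatory and activated T cells, both of which can express IL2RA. Annotation with FOXP3 limits this, and integration is more likely to soften cohort differences than create them.

She should report fivefold tumour-to-adjacent enrichment in the alcohol-associated cases (15% versus 3%) and threefold in the others (9% versus 3%), about 1.7 times greater, with each patient's values shown. That smaller contrast is provisional, since it rests on two patients and aetiology coincides with data source. The figures justify staining paired sections from both groups together for CD3, CD4 and FOXP3. She should expect tumour enrichment in both and test whether it is greater with alcohol, scoring regulatory cells per T cell and per square millimetre.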